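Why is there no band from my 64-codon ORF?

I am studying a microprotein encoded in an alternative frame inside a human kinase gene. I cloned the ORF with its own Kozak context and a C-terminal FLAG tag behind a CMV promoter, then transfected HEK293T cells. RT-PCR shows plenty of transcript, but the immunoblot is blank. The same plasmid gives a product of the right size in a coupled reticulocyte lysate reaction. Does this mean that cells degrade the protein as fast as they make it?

Best answer: You cannot tell yet, because ribosomes may be scanning past your start codon. Recognition can depend on native sequence far upstream of the Kozak motif, sometimes enough to outweigh the upstream AUGs that come with it. Your cloning removed that sequence.

Make two more plasmids. In one, restore everything from the relevant transcript's 5′ end to your ORF. In the other, use that same leader with its AUGs mutated, which is your best candidate for yield. Keep the tag and 3′ sequences identical, transfect both alongside your original, and measure protein and mRNA. If a band appears at similar mRNA levels, the leader was limiting expression. Confirm that the band vanishes when you mutate the microprotein's own start codon.

Use the lysate product only as a size marker. A native leader's advantage can be clear with plasmids, shrink with transfected mRNA, and reverse in extracts.

The evidence for this effect is narrow, and many small ORFs express well alone, but this comparison will show whether it applies to yours.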